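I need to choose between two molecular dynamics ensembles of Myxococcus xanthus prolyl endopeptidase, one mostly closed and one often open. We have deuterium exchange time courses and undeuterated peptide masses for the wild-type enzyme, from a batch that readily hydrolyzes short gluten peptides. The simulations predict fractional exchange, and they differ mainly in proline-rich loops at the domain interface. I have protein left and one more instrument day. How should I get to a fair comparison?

Your deciding loops are rich in proline, and your enzyme is active and cuts after proline. Comparing with simulation requires a fully deuterated control, but during its preparation the enzyme may digest those very loops. Neither 6 M guanidine nor a preference for short substrates guarantees protection.

Spend the instrument day on two controls. Saturate one portion of folded enzyme with a tight-binding active-site inhibitor and verify that hydrolysis stops. Give the other only solvent, because a covalent adduct can remove the catalytic peptide from its expected mass. Hold both for three hours at 25 °C in 6 M deuterated guanidine with reductant, at your labeling deuterium fraction, and process them normally.

Support for this precaution is qualitative and from one enzyme, so see whether the loop signals fall without inhibitor and return with it.

Compute fractional exchange as (m − m0)/(mFD − m0) from the labeled, undeuterated and control centroids. Use the inhibited control for vulnerable loops and the other for any surviving catalytic peptide. Then score both ensembles against these fractions, omitting peptides that could not be corrected.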